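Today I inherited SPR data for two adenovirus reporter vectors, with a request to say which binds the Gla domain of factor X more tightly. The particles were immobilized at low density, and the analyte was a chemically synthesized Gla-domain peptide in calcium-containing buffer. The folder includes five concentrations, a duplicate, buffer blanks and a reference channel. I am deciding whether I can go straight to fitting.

These traces arise as injected material collects on the capsids and washes away, so I need to consider what was injected. Factor X from plasma can include active Xa, which affects certain adenovirus types and warrants GGACK treatment and dialysis. My analyte is synthetic and has no protease domain, so that concern does not apply. I will subtract the reference and blanks, fit globally to a 1:1 model and, if the curves fit, compare KD = koff/kon as usual, labeling the values as peptide affinities.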